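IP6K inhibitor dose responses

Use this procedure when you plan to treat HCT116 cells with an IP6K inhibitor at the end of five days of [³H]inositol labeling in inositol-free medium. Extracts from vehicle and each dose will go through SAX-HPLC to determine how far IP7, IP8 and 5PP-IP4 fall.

1. Label IP6K1/IP6K2 double-knockout cells in parallel. Even they retain some of the peak matching 5PP-IP4, so treating zero as complete inhibition could understate the drug's effect.
2. Confirm that they lack detectable IP7 and IP8 and have unchanged IP6 and major IP5. This validates the control.
3. Resolve radiolabeled 5PP-IP4 and I(2,3,4,5,6)P5 standards and integrate the corresponding peaks independently. Knockout strongly lowers the first and raises the second, so combining them blurs both changes.
4. Normalize to lipid counts to correct for labeling, then to vehicle-treated wild type. If the knockout's value is R, the net IP6K-dependent share is 1 − R.
5. Plot each dose beside R. Acute inhibition hasn't been shown to reproduce the stable knockout pattern, so check both minor peaks in treated cells.

Why doesn't deletion empty the peak? Something else appears to co-elute, with another IP5 isomer the leading candidate.

Report surviving counts as unidentified, and judge whether inhibition is complete from IP7 and IP8.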